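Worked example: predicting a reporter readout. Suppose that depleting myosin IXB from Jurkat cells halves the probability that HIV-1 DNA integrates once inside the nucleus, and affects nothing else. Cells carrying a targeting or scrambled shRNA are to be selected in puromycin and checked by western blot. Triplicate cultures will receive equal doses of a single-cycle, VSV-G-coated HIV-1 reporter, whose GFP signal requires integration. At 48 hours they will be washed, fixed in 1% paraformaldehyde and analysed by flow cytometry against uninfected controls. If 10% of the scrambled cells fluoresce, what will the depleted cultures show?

About 5% of the depleted cells will fluoresce, half the control value.

With 10% of control cells positive, there are roughly 0.105 integrations per cell, so nearly every green cell carries just one. Halving the integration probability gives about 0.053 per cell, which corresponds to 5.1% positive. The reporter cannot spread, so no later rounds amplify the difference, and the positive cells should be about equally bright in both groups.

VSV-G does take the virus in through endosomes, bypassing CD4 and the coreceptor, so could the drop be an artefact of that route? For this to happen, depletion would have to affect entry or some other step that depends on the coat. Here it acts only on integration, after the viral DNA has reached the nucleus. Both cultures receive the same virus and deliver the same amount of DNA to that point, so the coat helps set the baseline infection rate but leaves the twofold difference intact.

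The triplicates should therefore cluster around 5%, giving a relative infection of about 0.5.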